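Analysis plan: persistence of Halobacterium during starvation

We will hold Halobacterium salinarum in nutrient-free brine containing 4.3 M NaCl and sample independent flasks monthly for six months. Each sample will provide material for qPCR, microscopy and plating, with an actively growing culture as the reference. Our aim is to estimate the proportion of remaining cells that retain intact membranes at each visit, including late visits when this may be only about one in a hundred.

The primary outcome will come from propidium monoazide (PMA) qPCR on spheroplasts, using a target of about 580 bp. Conventional staining in brine lets a few percent of dead cells register as intact, which would conceal late survival. Both S-layer disruption and the long target are mandatory, because dropping either sacrifices several cycles of suppression.

Pellets will be taken up in 2 M NaCl and 25 mM KCl, with 15% sucrose to prevent lysis, and treated with 5 mM EDTA for ten minutes. Rounding will be confirmed in the growing reference. Paired aliquots, with and without 50 µM PMA, will receive a ten-minute dark incubation and 40 minutes of chilled illumination at 470 nm before lysis in water.

We will compute ΔCt = Ct(with PMA) − Ct(without PMA) and report 2^−(ΔCt − reference ΔCt). A run will pass only if the reference is near zero and killed cells (70°C, ten minutes) reach at least ten. Mixtures spanning 0 to 100% killed cells, including 99 and 99.9%, will provide calibration. Modest losses will be reported as ranges.

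Tolerance of spheroplasting is not established for starved cells. We will therefore compare estimates with live/dead microscopy and colony counts from aliquots removed beforehand.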